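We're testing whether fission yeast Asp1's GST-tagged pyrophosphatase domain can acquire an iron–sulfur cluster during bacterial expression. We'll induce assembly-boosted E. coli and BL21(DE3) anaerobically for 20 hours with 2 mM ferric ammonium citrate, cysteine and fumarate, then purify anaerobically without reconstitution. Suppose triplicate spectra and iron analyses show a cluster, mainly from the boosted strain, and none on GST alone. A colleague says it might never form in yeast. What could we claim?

You could claim that the Asp1 pyrophosphatase domain can acquire an iron–sulfur cluster during anaerobic expression in E. coli, and that it retains the cluster through purification without chemical reconstitution. That answers the question you set out to test.

Your colleague is right that it might not happen in yeast. Boosted assembly machinery, abundant iron and cysteine, and the absence of oxygen all favour loading, and overexpressed proteins sometimes take up clusters at sites that normally hold another metal or nothing. That would matter if you were calling the cluster Asp1's physiological cofactor. It doesn't undermine a claim about what the domain can do in bacteria, because a cluster that formed only there would still satisfy that claim.

Your design supports the conclusion well. The spectra indicate a cluster, which iron analysis alone could not distinguish from loosely bound metal, and the iron measurements provide independent support. The negative GST control argues against the tag, the resin or general carryover from the medium as the source. Because you did no reconstitution, you didn't create the cluster by adding iron and sulfide to purified protein. Higher loading in the boosted strain also makes sense, since an overexpressed protein can outrun the cluster supply in ordinary BL21(DE3). That difference says little either way about what happens in yeast.

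Report the spectra and iron per protein for each host, with the variation across the three preparations. Suitable wording would be: "The GST-tagged Asp1 pyrophosphatase domain acquires an iron–sulfur cluster when expressed anaerobically in iron-supplemented E. coli, with higher occupancy in a strain with enhanced cluster assembly. Whether Asp1 carries this cluster in fission yeast remains to be determined."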